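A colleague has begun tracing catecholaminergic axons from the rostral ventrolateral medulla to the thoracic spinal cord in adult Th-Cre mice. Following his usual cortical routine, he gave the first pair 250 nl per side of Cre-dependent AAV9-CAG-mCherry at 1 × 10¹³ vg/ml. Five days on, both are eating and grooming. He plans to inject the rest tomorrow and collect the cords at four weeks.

Postpone the cohort and pilot a tenfold dilution for the entire four weeks. Day five is too early to judge tolerance, because the toxicity reported with AAV in this part of the medulla appears suddenly at two to three weeks. Experience in cortex offers no assurance here.

One part stock in nine parts cold sterile PBS gives 1 × 10¹² vg/ml. Deliver 50 nl at each of three sites within the target, on one side if the question allows, holding for five minutes before withdrawing. This cuts the dose per side from 2.5 × 10⁹ to 1.5 × 10⁸ vg.

The pair already injected need daily weighing and observation of breathing and activity, especially from next week. Agree on humane endpoints with veterinary staff today, and apply them to the pilot too.

The lower dose is borrowed from limited experience tracing ambiguus axons to the heart, so both tolerance and spinal labeling need checking. Stain pilot cords for mCherry, and refine detection before concluding that more vector is needed.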